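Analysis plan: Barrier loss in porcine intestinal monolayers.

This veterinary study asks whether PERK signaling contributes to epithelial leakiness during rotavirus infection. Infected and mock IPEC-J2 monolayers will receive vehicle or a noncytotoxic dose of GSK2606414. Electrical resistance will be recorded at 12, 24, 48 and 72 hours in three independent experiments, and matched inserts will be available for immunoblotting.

Attribution will be decided separately at each recording time from blots of PERK, phospho-IRE1α, total IRE1α and a loading control. Thapsigargin samples with and without drug will serve as controls.

A panel confined to PERK could miss a second affected arm. During Zika infection of A549 cells, the inhibitor partially lowers phospho-IRE1α on the second and third days while sparing it on the first. Whether pig cells behave similarly is uncertain, so we will test for changes in either direction.

Loss of the PERK mobility shift will establish inhibition. For IRE1α, we will report 100 × (1 − R with drug / R with vehicle), where R is the phosphorylated-to-total ratio, and compare log ratios by paired test. Total protein will be reviewed separately. ATF4 and spliced XBP1 will count only when infected vehicle controls express them, because sensor phosphorylation can outlast both.

Preserved resistance will point most strongly to PERK when PERK is blocked and IRE1α is unchanged. If both respond, we will titrate at that time. Failing a selective dose, we will report both effects and test PERK knockdown.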